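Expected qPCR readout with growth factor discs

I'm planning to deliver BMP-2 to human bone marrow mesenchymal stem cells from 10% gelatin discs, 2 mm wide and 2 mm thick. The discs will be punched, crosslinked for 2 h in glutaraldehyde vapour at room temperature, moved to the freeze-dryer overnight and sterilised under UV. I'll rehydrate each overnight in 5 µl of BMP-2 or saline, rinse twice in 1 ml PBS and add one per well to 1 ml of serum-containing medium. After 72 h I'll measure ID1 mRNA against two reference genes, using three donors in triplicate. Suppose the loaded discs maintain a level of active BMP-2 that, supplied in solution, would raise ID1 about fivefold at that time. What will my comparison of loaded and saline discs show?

Glutaraldehyde links amino groups in gelatin, producing a network that stays intact at 37°C, takes up BMP-2 on rehydration and releases it by diffusion and gradual degradation. Released BMP-2 activates SMAD1/5/8, which directly drives ID1 transcription. Because ID1 mRNA is short-lived, its level at 72 h reflects the signalling going on at about that time.

With no quenching step, leftover glutaraldehyde is worth a thought, since it could damage either the protein or the cells. However, each disc is only about 6 µl and contains roughly 0.6 mg of gelatin. Overnight vacuum removes much of the free aldehyde, and two rinses, each about 160 times the disc volume, remove more. The remaining traces enter 1 ml of medium with millimolar amino groups available to react with them. That makes toxicity sufficient to suppress the response unlikely, and any mild effect is shared by the saline discs. Loss of BMP-2 through coupling to the gelatin is already accounted for in the active level you specify.

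You should therefore see roughly fivefold more ID1 mRNA with loaded discs than with saline discs, equivalent to a normalised Ct about 2.3 cycles lower. The size will vary between donors, but all three should move in the same direction. Average the triplicates within each donor and compare the paired ΔCt values, with n = 3.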